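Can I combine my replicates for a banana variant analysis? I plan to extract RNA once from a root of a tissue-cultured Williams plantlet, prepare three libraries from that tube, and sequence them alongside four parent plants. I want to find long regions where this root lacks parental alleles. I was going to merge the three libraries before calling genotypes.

Best answer: Yes, merge them. The time to keep replicates apart is when they come from different plantlets or different organs. A cultured banana line can be genetically mixed at both levels, so insisting that such samples match can throw away a real, large loss.

Your three libraries all come from one tube of RNA. Whatever cells were in that root, each library samples the same mixture, and differences among them arise from preparation and sequencing. There is no biological difference between them for merging to hide, and you gain depth.

After pooling, use sites that are heterozygous in each of the four parent plants, asking for depth above 10 and more than five reads behind each called allele. Plot the sites that are homozygous in your root, and look for clusters running through neighboring genes. Ignore a lone, poorly covered site if those around it keep parental ratios. Confirm any cluster in DNA, since an allele can be silent without being absent. Go ahead and analyze the pooled libraries as one sample of that root.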